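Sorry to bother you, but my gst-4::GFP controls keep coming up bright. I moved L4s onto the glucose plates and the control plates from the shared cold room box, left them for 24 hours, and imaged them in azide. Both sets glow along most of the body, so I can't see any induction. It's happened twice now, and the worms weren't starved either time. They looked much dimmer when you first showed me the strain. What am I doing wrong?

It's no bother, and you may be doing nothing wrong. My first suspect is the shared plates. Age, drying, contamination or an unlabelled additive could all induce gst-4, which responds to many stresses. Pour control and glucose plates from one fresh batch of NGM, adding sterile glucose after autoclaving, and seed them together from a fresh OP50 culture.

The next possibility is the imaging. Auto exposure or auto contrast can make everything look bright, and adults may look brighter than the worms you first saw, especially if those were larvae. Use fixed settings with no saturated pixels and compare animals of the same age. Image within about five to ten minutes of mounting. Brief azide exposure is unlikely to produce that much new GFP, but 5 to 10 mM levamisole avoids the concern.

The third is that the stock is already induced by contamination, warmth or crowding, or has changed over many passages. Look at it today under the fluorescence dissecting scope, without anaesthetic. If the L4s and young adults are already bright, bleach onto fresh plates and keep them well fed at 20 °C for two or three generations. If they stay bright, thaw a new stock.

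If the stock is dim, split sibling L4s between shared control plates, fresh control plates and fresh glucose plates, all warmed to 20 °C, and image about 20 from each after 24 hours. Bright worms on shared plates and dim ones on fresh controls would settle it. Look before mounting too, since a difference that appears only on the slide points to the imaging. A few N2 worms will show how much is gut autofluorescence.

Include a positive control, such as a few hours on 5 mM sodium arsenite. Glucose is not a dependable gst-4 inducer and can suppress SKN-1 activity, so if your controls are dim and arsenite works, no induction on glucose may be the real result.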